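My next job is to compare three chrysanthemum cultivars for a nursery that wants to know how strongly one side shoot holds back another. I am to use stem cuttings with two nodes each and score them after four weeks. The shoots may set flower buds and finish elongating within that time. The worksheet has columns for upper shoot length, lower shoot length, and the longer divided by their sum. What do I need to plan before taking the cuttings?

Most people would fill in the worksheet at week four and call the cultivar nearest 0.5 the weakest competitor. That would suffice if the nursery only wanted evenly matched final shoots, but its question is about one shoot restraining another.

In two-bud explants of Arabidopsis SIP1pin1smxl678, the first bud often dominates and then stops, and the second grows afterwards. The final ratio is low and hides the dominance. I cannot assume chrysanthemum does this. Still, my shoots might stop before scoring, and the same sequence would make me mislabel a cultivar.

First, I will label every cutting and measure both shoots daily for the four weeks.

Second, I will calculate the ratio only for cuttings with an actively growing shoot, and record the percentage active separately. Growth above 2.5 mm/day works for Arabidopsis, so I will see whether it separates growing from dormant buds in my records.

Third, I will plot upper against lower length for each cutting, joining the dates. Shoots that grow together will move up the diagonal, and a dominant shoot will keep the trace near an axis. A trace that runs along an axis and then turns toward the diagonal will mean that the second shoot has taken over.

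Fourth, if I see takeovers, I will try removing the leader early from some fresh cuttings, keeping its leaf. An earlier second shoot than in intact cuttings would support restraint, and unchanged timing would suggest a bud that is simply slow.

Reading these notes, the grower asks, "Will all that measuring definitely give us the answer?"

No. It will show the order of growth, but it will not produce a corrected score or prove why a shoot waited. It will tell us whether the worksheet is hiding anything. I will measure daily, keep the ratio for cultivars without takeovers, and supply traces with the ratios for the rest, without calling them weak competitors.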